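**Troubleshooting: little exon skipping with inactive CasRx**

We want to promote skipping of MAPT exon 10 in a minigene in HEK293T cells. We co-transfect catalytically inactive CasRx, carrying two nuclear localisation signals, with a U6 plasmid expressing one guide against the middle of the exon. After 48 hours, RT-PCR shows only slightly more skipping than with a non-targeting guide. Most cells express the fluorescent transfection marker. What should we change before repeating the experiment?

Guides transcribed from U6 stay mostly in the nucleus. This becomes a problem when Cas13 must work in the cytoplasm, for example to block translation or cover a miRNA site. Those jobs call for a modified U1 cassette, which produces capped, exported guides.

Your target, however, is a pre-mRNA being spliced in the nucleus, and your protein carries nuclear localisation signals. Guide, protein and target should already share a compartment. Keep U6 and nuclear CasRx, and troubleshoot in the usual way.

1. Sequence the guide plasmid. Confirm that the spacer is complementary to the pre-mRNA and follows the direct repeat, as CasRx requires.
2. Check that the spacer contains no run of four or more uridines, which can terminate U6 transcription early.
3. Confirm by immunostaining that CasRx is expressed and nuclear. A transfection marker alone establishes neither.
4. Design several more spacers of about 23 nucleotides, covering the splice acceptor, the splice donor, the branch point region and any known exonic enhancers. This is the most useful change, because a single guide in the middle of an exon may cover nothing that the splicing machinery needs.
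5. Transfect the guides individually and as a pool, keeping total DNA constant. Include a non-targeting U6 guide and, if available, a guide already known to alter splicing. Run three independent transfections.
6. Repeat the RT-PCR with minigene-specific primers flanking the exon, stopping before amplification plateaus. Include a control without reverse transcriptase.
7. Calculate percentage inclusion as 100 × included product / (included product + skipped product), using molar amounts, and compare each guide with the non-targeting control.

Carry forward the guide or pool that lowers inclusion most consistently. There is no reason to rebuild the expression cassette, since exporting the guide would move it away from the RNA you want it to bind.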